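A peptide designed to quieten pain-sensing neurons is meant to work by uncoupling a sodium channel from the protein that holds it in place. Resting cultures show no benefit. Stimulate cyclic AMP signalling first and the reduction in conductance appears, probably because newly delivered channels depend on that attachment.

Organoid researchers face a similar problem in choosing a gel to carry vessel cells. A dish of gel alone makes a concentrated mixture look useless. Put brain tissue inside, and that mixture gradually breaks down, letting the cells form networks on the tissue. In each case, the convenient assay lacks something needed for a fair verdict.

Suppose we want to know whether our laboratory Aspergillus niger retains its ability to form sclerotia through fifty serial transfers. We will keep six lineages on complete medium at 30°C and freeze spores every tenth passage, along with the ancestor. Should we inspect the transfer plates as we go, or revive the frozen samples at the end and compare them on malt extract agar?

Either way, we would be judging a capacity without doing anything to elicit it. An unused capacity and a lost one look identical. The transfer plates stand where the unstimulated neurons and the tissue-free gel stood: even the ancestor will be essentially bare. We might announce that the trait had vanished, or abandon it as unmeasurable.

Take the second route, but change the recipe, because plain malt extract agar is not enough. Unlike the organoid, the addition we need is no natural partner. It is a detergent, Triton X-100, whose action here is unexplained. It does not induce on complete or minimal medium, so supplementing the transfer plates would be futile.

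Spread 25–100 conidia from each revived sample on malt extract agar with 1% (v/v) Triton, and score after six days at 30°C. Include the ancestor in each of three runs, and revisit well-grown negatives on day 14 before reporting a loss of inducible sclerotia.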